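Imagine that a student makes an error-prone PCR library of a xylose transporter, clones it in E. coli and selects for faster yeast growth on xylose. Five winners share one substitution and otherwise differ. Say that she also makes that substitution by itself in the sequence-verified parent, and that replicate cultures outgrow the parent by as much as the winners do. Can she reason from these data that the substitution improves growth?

The single mutant reproduces the whole gain, and that decides the matter. Winners inherit whatever their library contains, so a neutral change at starting frequency f reaches five independent winners with probability f^5. Recurrence can therefore mislead when f is high.

Her direct comparison does not involve f. The mutant and verified parent differ by one substitution, so the mutant's growth rate minus the parent's is that substitution's effect. This equals the winners' advantage, however common the change was at the outset. She should credit the substitution and carry it forward.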